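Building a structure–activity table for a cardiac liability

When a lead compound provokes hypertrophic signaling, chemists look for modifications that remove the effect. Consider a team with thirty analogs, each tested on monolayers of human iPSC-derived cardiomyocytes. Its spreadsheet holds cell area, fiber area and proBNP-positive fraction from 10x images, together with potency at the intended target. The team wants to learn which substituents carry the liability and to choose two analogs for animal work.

Both decisions depend on the analogs labeled inactive, and the spreadsheet cannot yet support that label. An analog that still raises NPPA or NPPB mRNA two- to fivefold can resemble vehicle in every imaging column. A substitution that merely weakens the liability then appears to abolish it, and the team advances an active compound. Ranking by size is no remedy: in these cells even endothelin-1 may leave cell area flat and lower detected fiber area by roughly 20%, although the fibers stain more brightly.

The activity column should therefore be rebuilt by qPCR for all thirty analogs, including those that look clean.

Use cells at least 30 days old, and confirm that a well yields enough RNA. Expose them to nontoxic doses for 24 hours in serum-free medium, beside vehicle, 100 nM endothelin-1 and a moderate control such as 10 nM bryostatin-1. Assay both NPPA and NPPB, since weak activity may appear in only one. Subtract the mean Cq of two references, such as ACTB and 18S, from each target Cq to obtain ΔCq. Then calculate:

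Fold change = 2^−(ΔCq treated − ΔCq vehicle)

Average the technical replicates and derive confidence limits from independent differentiations, preferably four or five. Choose a threshold from the spread of vehicle values; 1.5-fold is a first guess that has not been validated. An analog earns the inactive label when both controls respond and its upper limits for both genes are below that threshold. Retest borderline analogs before drawing chemical conclusions from them.

Only then compare substituents, using log fold changes, and select potent candidates from the confirmed inactives. Keep the images as supporting evidence.

Transcripts demonstrate signaling and do not prove enlargement. How widely the imaging weakness applies across lines and culture conditions is also uncertain, so a team wishing to clear future analogs by microscopy must first show that it reliably detects the moderate control.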